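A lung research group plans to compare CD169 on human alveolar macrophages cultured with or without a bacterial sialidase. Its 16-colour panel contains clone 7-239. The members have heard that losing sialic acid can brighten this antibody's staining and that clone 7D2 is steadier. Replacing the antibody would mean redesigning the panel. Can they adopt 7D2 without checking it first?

**1. Can they start using 7D2 straight away?**

Yes, they can add it as a reference in a separate tube, which costs little and prevents interference between the antibodies. Redesigning the panel deserves a check first. On a mouse lymphoid line overexpressing human CD169, surface sialic acids restrict 7-239 binding. Neuraminidase increases that clone's staining and only slightly increases 7D2 staining, so a brighter 7-239 signal alone does not demonstrate upregulation. Alveolar macrophages have their own receptor density and glycans, and the gap on them might be similar, smaller or absent.

**2. What check should come before the redesign?**

They should wash the macrophages three times in PBS and divide them. One portion receives 0.4 U/ml Clostridium perfringens neuraminidase for 1 hour at 37 °C, shaking at 700 rpm, and the other receives PBS under identical conditions. A drop in binding of the lectin MAL-II confirms that sialic acid was removed.

Next, they should stain aliquots of both portions with a dilution series of each clone for 30 minutes at 4 °C, using one clone per tube. After washing, they measure median fluorescence on live cells, subtract background, and divide the enzyme value by the PBS value at each concentration. Tight binding is no reason to skip this step, since 7-239 is hindered on the mouse line despite binding half-maximally at about 3 nM.

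**3. How should the outcome guide them?**

A much bigger increase with 7-239 justifies the redesign. If digestion leaves 7-239 staining unchanged, the present panel is reasonable. Substantial increases with both call for an independent measurement, such as surface biotinylation followed by immunoblotting. A small 7D2 increase could mean either improved binding or a little more protein, which makes it an approximate yardstick. They should add the 7D2 tube now and hold the redesign until the titration is done.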